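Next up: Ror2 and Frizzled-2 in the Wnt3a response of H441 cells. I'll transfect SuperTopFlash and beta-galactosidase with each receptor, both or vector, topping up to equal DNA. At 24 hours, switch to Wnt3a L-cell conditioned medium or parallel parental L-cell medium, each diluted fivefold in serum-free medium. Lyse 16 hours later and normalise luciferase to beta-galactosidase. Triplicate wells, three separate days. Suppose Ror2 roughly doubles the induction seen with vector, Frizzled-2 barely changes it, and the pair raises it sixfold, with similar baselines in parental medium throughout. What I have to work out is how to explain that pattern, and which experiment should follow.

Let's put the numbers on the board, setting the induction with vector to one. Ror2 gives two and Frizzled-2 about one, so independent effects would predict about two for the pair. We get six. The baselines are similar, so we aren't producing that gain by dividing by a smaller starting value, and the receptors aren't simply switching on the reporter by themselves.

Could the normalisation fool us? Beta-galactosidase would have to fall roughly threefold, specifically with both receptors and specifically in Wnt3a medium. With equal DNA and steady baselines, that is unlikely, and we can see it at once in the raw readings.

We should also ask whether the medium supplies something besides Wnt3a. L cells secrete other factors, and Ror2 is better known for Wnt5a signalling, which often opposes this reporter. But the parallel parental medium controls for serum and most secreted material. We would need a substantial difference between the two L-cell lines that acts mainly on the receptor pair, and Wnt3a itself is much the simpler explanation. Ror2 has a Wnt-binding cysteine-rich domain, and its effects depend on the cell and its partner receptors, so enhancement is quite reasonable.

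So we read this as Ror2 cooperating with Frizzled-2 to enhance Wnt3a-driven beta-catenin/TCF signalling, with Ror2 alone probably working through endogenous Frizzleds. It doesn't yet tell us that the two form a complex. Next we repeat the four transfections with purified Wnt3a, adding Ror2 variants that lack the cysteine-rich domain or the intracellular region and checking surface levels of both receptors. If only the extracellular deletion abolishes cooperation, we favour ligand capture or receptor association; if the intracellular deletion does too, Ror2 probably contributes signalling or scaffolding. A Dkk1 arm tests dependence on LRP5/6, and knocking down Ror2 afterwards asks whether it matters at native levels.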